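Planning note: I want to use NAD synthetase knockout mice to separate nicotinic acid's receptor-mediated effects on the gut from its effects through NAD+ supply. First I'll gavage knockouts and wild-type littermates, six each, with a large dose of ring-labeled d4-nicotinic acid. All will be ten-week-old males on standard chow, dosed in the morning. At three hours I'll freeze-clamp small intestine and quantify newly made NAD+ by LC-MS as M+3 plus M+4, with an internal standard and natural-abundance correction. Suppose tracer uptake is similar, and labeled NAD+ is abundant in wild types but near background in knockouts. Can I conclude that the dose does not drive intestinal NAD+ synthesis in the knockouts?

Nicotinic acid reaches NAD+ through its mononucleotide and then NaAD, which NAD synthetase amidates. Losing labeled NAD+ in the knockout is therefore the expected result. Similar uptake excludes failed delivery, and the abundant wild-type signal shows that the timing, extraction and detection work. Redox cycling can remove the deuterium at ring position four, but counting M+3 with M+4 covers that. Conversion to labeled nicotinamide by gut bacteria could bypass the block, yet this would also produce labeled NAD+, so it cannot have contributed much by three hours.

The remaining difficulty is that the assay counts only NAD+ whose ring came from the dose. A large dose is also a pharmacological treatment, and it could promote synthesis from unlabeled precursors through the salvage pathway, which these mice retain. For example, CD38 and BST1 can exchange nicotinic acid into nicotinamide-containing metabolites, releasing unlabeled nicotinamide that the intestine could reuse. Receptor signaling could also alter salvage activity or precursor delivery from other tissues. In either case, the new NAD+ would be M+0, and the labeled channels would look exactly as described.

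How large these indirect effects are in knockout intestine is uncertain, but nothing in the design limits them. Every animal receives nicotinic acid, so even the M+0 signal has no undosed comparison. The gap matters because a later gut response could be assigned to the receptor alone when it actually depended on increased NAD+.

The result thus supports only the conclusion that the dose's ring is not appreciably incorporated into intestinal NAD+ by three hours, and the broader claim carries a real risk of being wrong. Before using the knockouts to separate the mechanisms, add vehicle-gavaged mice of both genotypes and quantify absolute total NAD+, including M+0, at three hours and at the intended gut endpoint. If the dose raises the pool in wild types but leaves it flat in knockouts, the model is reasonable for excluding an expanded NAD+ supply. If the knockout pool rises too, the separation fails despite the absent label.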